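How much can break before a test notices? I have been reading about worm lamin, which lines the nucleus and becomes washable with detergent as meiosis starts. Removing a few phosphorylation sites disrupts its redistribution but leaves the washout normal, possibly because partial phosphorylation is enough. An undemanding test can miss substantial damage.

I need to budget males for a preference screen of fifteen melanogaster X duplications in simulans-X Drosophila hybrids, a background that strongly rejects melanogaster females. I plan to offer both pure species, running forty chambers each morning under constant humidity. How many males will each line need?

Before counting, I should ask whether my outcome can move, since a reduced drive may still produce a complete response. Refusal is my washout: whatever aversion a segment leaves, probably to other cues, can sustain it. Extra replicates might only buy more zeros and a confident false negative.

I will budget for F1 hybrid females instead, since these males sometimes court them, alongside simulans females. Detecting a gap of a little over 25 percentage points across this many lines takes roughly 80 males per target, or 160 per line. Because carriers court much less than duplication-free hybrids, I will compare targets within lines, using Fisher's exact test with Holm correction.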